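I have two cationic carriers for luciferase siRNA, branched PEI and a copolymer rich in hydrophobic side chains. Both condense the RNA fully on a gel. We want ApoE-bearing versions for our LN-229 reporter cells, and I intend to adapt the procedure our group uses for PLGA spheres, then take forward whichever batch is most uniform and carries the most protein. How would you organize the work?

If your PLGA procedure includes a polysorbate 80 precoat, remove it. That treatment can leave polyplexes entering cells no better than naked siRNA, while they stay uniform in buffer and bind extra ApoE. Your ranking could therefore select an inactive batch.

1. Complex each polymer with siRNA for 30 minutes in 10 mM HEPES, pH 7.2, starting PEI near N/P 7.
2. Add ApoE straight to the complexes at 12.5 µg/mL and allow one hour at room temperature. Titrate this unoptimized concentration later.
3. Dose a 24-well plate with 50 pmol labelled siRNA per well for 24 hours without serum. Include free siRNA and volume-matched uncoated complexes.
4. Add trypan blue before flow cytometry to quench surface signal, because your copolymer may stick to the cells.
5. Pick the winner by uptake and luciferase knockdown.

PEI will probably gain little. The copolymer may retain more ApoE and gain perhaps half again in uptake, with a smaller improvement in silencing. Few polymers have been examined, so let your own controls decide.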